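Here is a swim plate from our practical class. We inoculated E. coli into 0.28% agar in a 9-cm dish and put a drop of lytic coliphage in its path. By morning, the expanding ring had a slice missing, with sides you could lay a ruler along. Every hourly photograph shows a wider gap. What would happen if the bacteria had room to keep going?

The dish is only nine centimetres across, and that can hide the ending. Killed cells leave attractant unconsumed, bending the gradient toward the gap. Given room, expect the flanks to curve inward and meet in a lagging cusp, with a narrow infection travelling onward. Simulations suggest that the cusp's steeper gradient hurries infected cells along, while converging hosts feed and confine them.

To see this, first passage cells from the leading edge until their speed stabilizes, since faster mutants distort fronts. Then comes the step that matters most: inoculate near the corner of a 24-cm plate, because closure can take around fifteen centimetres. Put phage 2 cm ahead, titrating the dose, since anything from a few particles to thousands may be needed. Overlay mineral oil and image for about 48 hours. Subtract consecutive frames to distinguish the front from later lysis. Declare a steady state only when gap width plateaus and infection speed matches front speed.

For your reaction-diffusion-advection model, two choices are decisive. Use L ≈ 1/CV² infection stages, where CV is the latent period's coefficient of variation, and keep nutrient R separate from attractant a. One stage keeps the edges diverging, and one resource keeps them straight.

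Next, set f = R/(R+K), with K the growth half-saturation constant. Use lysis rate ηf and burst size 1+βf, or clearing spreads too fast behind the front. Let infected cells eat and swim without dividing. Drift is χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊. Fade out phage reactions below one virion per grid cell. Fit χ and diffusion to front speed, check successive shapes, then predict another geometry without refitting.

Transport can fail in stiffer agar or when infected fronts collide at wide angles. Infected cells apparently need most of their chemotactic response, though that rests on simulation. None of this covers resistance, temperate phage or periods beyond days.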